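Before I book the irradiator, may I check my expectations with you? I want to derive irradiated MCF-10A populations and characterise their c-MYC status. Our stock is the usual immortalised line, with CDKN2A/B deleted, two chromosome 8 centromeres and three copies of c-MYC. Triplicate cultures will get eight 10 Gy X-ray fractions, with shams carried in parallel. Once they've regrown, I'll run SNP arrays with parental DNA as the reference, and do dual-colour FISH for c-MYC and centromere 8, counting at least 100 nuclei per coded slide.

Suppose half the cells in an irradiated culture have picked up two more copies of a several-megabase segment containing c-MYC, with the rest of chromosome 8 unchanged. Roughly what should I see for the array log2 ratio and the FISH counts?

The three-copy starting point sets the arithmetic, because your array reference has three copies too. Half the cells at three and half at five average four, so the segment should sit at log2(4/3), or about +0.42. Arrays compress ratios, so you might observe roughly +0.2 to +0.3, which should be detectable across several megabases. The rest of chromosome 8 should stay near zero.

By FISH, about half the nuclei should show three c-MYC signals and two centromeres, and half should show five and two, give or take roughly ten percentage points with 100 nuclei. The overall c-MYC to centromere ratio rises from 1.5 to 2.0, although closely spaced copies may occasionally merge into one spot.

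Could the line's already rearranged background be producing the gain? Its existing extra copy cancels against parental DNA, and the parallel shams will show any tendency to gain more in culture. It would matter for extrapolating to normal breast, but you are characterising MCF-10A itself. Unchanged shams should read zero and 3:2, so go ahead and book.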